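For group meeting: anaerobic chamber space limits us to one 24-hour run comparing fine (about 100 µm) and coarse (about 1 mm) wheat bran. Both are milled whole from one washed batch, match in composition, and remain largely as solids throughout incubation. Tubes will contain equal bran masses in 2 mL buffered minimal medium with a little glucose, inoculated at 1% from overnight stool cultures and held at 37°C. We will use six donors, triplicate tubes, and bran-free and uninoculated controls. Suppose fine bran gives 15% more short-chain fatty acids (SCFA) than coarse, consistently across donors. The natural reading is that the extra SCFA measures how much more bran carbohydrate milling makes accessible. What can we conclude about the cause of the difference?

Matched composition and equal mass rule out simply supplying more carbohydrate, and your uninoculated tubes will reveal acids released by the bran itself. A consistent difference would therefore be an effect of milling. The harder step is turning it into an amount of accessible carbohydrate.

A 1% inoculum needs only about seven doublings to regain its starting density, and a little glucose will probably be gone within hours. Bran breaks down much more slowly, largely through bacteria attached to it. Tenfold smaller particles offer up to roughly ten times the external area, though less for flakes, and your bran stays solid throughout. Fine bran could therefore be colonised faster and be ahead at 24 hours even if both sizes ultimately yield the same carbohydrate. Conversely, if acid accumulation slows both cultures, a large difference in accessibility could shrink to 15%.

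That surface is also a habitat. It can favour different organisms and bring cross-feeders together, changing how much fermented carbon becomes SCFA rather than lactate or cells, although experiments disagree on whether extra surface by itself increases SCFA. Is that enough to matter? If, for illustration, total SCFA were 30 mM, your difference would be 4.5 mM. Just 1 g/L of glucose can yield around 10 mM, so a changed fate for glucose and bran products could cover the gap. Bran-free tubes cannot subtract this effect because they lack the surface too.

You could conclude that fine milling increases 24-hour SCFA production under these conditions, but neither the cause nor a 15% gain in accessibility would follow. Keep the run, and measure remaining carbohydrate, solid plus dissolved, in the same tubes against the uninoculated controls. Greater loss with fine bran would support more carbohydrate being used by 24 hours, while equal loss, measured precisely enough, would point to a different SCFA yield.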